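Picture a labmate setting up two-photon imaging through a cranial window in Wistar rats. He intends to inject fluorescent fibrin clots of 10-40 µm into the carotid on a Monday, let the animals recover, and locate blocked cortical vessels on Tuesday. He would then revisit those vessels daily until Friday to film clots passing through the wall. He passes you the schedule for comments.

Tuesday may be too late to find a single clot. In rats, these particles can become undetectable within a day of a successful injection, and an empty field would say nothing about passage through the wall. He should start imaging within about an hour, with a few polystyrene beads of another colour co-injected to confirm delivery. Daily clot sessions are worth booking only if a pilot at 1 and 24 hours shows persistence. For the week-long film, he should follow 15-25 µm beads and describe the result as bead extravasation.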